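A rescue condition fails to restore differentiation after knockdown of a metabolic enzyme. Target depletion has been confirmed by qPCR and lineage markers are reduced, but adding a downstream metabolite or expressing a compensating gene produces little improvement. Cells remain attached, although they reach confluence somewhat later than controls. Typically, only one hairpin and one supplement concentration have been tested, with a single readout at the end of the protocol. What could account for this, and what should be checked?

My best bet is that the rescue never restored the missing metabolite, though one hairpin leaves an off-target effect wide open. I'd check these in order:

1. The rescue may be inadequate or late. Test three or four concentrations over a tenfold to thirtyfold range, starting at knockdown and refreshing at each feed. Confirm that the intracellular metabolite recovers, and that the compensating protein is expressed in the right compartment and has its substrate.
2. The hairpin may act off target. Add two independent hairpins or use CRISPRi, and confirm protein loss, since qPCR only shows that the transcript fell.
3. Slower growth may leave cells too sparse at induction. Seed knockdown cells more densely, induce at matched confluence, and sample early, midway and several days past the usual endpoint to distinguish delay from blockade.
4. The bypass may miss the relevant function, such as clearing a substrate or making a second product. Measure metabolites on both sides of the enzyme. It may also feed a different pool, which whole-cell measurements won't reveal. For example, acetyl-CoA made from acetate by ACSS2 doesn't always replace that made from citrate by ACLY.

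The most informative experiment is to express hairpin-resistant enzyme at matched density, alongside empty vector and a catalytically dead version. Rescue by active enzyme alone points to an inadequate bypass, rescue by both suggests a noncatalytic role, and rescue by neither, despite good expression, suggests an off-target effect.

Give control cells the supplement or compensating gene too, because harm from either can mask recovery. If growth remains a confounder, use inducible knockdown after confluence.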